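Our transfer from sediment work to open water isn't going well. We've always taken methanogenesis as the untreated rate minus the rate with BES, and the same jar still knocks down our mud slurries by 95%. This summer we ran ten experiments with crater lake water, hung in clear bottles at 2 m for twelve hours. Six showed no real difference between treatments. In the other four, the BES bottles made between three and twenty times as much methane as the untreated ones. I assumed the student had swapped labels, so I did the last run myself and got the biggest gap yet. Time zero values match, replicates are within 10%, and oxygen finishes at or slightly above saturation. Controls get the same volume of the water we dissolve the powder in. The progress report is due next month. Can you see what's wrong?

Most likely the BES itself is stimulating production, as it can in sunlit, oxic lake water even with no detectable methanogen activity. Your subtraction then gives the methanogenesis blocked minus the extra production, so it fails even with a good jar. A stress response by photosynthetic bacteria is the leading explanation, though unproven, and changing plankton could explain why only four runs show it. Plankton or photochemistry could also be making methane from BES or an impurity.

To check, inject a methane and ethylene mixture, because BES can yield ethylene and a fast GC method may merge them. Then run whole and 0.2 µm filtered water, light and dark, with and without BES, in triplicate. A gain in filtrate indicates chemistry, while one confined to lit whole water points to phototrophs. Add a second supplier's BES to test for impurities. Since the effect is intermittent, repeat on two or three dates and apply no fixed correction.

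BES could also be suppressing methane oxidation. Check whether untreated water consumes a carbon-13 methane spike fast enough to explain the gap.

For the report, give the untreated rates as net methane production and the differences as the net effect of BES. Describe the stimulation in four of ten experiments as a finding with its mechanism unresolved. The six null results set no upper limit on methanogenesis, even with tight replicates, since stimulation could mask inhibition. Next run, freeze filters from untreated bottles at the start and end for mcrA transcripts to address that independently.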